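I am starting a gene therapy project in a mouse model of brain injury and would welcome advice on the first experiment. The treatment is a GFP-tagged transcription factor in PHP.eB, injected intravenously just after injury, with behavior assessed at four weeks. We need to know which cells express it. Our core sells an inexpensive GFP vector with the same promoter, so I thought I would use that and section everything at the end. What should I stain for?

Change the vector before choosing antibodies: run this pilot with your real therapeutic construct in injured mice, dosed exactly as you intend to treat. PHP.eB enters through endothelium, which both damage and cargo can alter. After stroke, vessel cells can make up around half of reporter-labeled cells yet almost none of those labeled by a therapy. That knowledge covers very few designs, so yours needs its own measurement.

Use the inexpensive stock for two comparison groups, one injured and one healthy. Harvest at roughly three days, one week and four weeks, because a final harvest alone misses passing expression in vessels and astrocytes.

Then pair GFP and your factor with CD31 for endothelium, NeuN for neurons, GFAP for astrocytes, Iba1 for microglia and macrophages, and Olig2 for the oligodendrocyte lineage. Include the capsid receptor, Ly6A. Count the lesion, margin and opposite side separately, reporting cells per area too, since treatment may shrink the lesion. Check dark populations for cargo RNA and vector genomes. If your factor might change cell identity, keep it in and add lineage tracing.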